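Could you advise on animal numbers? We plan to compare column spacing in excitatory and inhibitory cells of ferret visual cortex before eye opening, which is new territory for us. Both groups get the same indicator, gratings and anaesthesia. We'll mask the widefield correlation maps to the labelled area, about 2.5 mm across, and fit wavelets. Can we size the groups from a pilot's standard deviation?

Anaesthesia would be the usual concern, but yours is matched between groups. What troubles me is measuring a period in something not yet known to repeat. A search for the best fit always produces a winner, and when the interior is featureless, it probably fits the boundary.

Your boundary is the mask. Broadly correlated ferret maps can return long but believable wavelengths, and similar masks can make those values agree closely. The pilot could therefore promise excellent power to compare columns that one group doesn't show.

Before choosing numbers, find out whether the pilot estimates differ from what a map without columns gives. Fill each animal's mask with a constant correlation and repeat the identical fit. Within each group, compare real and uniform wavelengths with a paired test across animals, reporting both and the confidence interval of their difference. Use the pilot's scatter to plan a spacing comparison only if both groups show repeating patches and depart from their uniform controls.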